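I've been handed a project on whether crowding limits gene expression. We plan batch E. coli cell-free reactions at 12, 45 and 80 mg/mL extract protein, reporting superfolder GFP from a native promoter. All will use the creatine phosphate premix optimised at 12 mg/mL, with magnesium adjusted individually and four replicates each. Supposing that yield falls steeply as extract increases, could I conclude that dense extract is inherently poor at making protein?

The design looks fair because the conditions share a recipe, but that recipe was chosen to suit just one of them. Whenever the best setting depends on the variable under study, a fixed setting mixes up two things: what each condition can do, and how far it sits from its own optimum.

My variable is extract concentration, and my fixed setting is the nucleoside triphosphate (NTP) level. This pairing is known to depress yield in concentrated reactions, and extra magnesium stops helping by about 40–50 mg/mL. I would be calling a largely recoverable loss an inherent limit. All I could really say is that dense extract performs badly in this premix.

The NTP optimum rises as extract is concentrated, and two to three times the usual amount can win back much of the yield. An optimisation at 12 mg/mL would never reveal that, since high NTPs inhibit there. I'll cross all three extract levels with 1×, 2× and 3× NTPs, adding 1.5× for the middle one and going toward 6× wherever yield is still increasing. Then I'll retune magnesium, counting what the extract carries in, and repeat on separate days. Since the mechanism of rescue is unsettled, I'll claim none, and will compare each concentration's best yield with the others.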